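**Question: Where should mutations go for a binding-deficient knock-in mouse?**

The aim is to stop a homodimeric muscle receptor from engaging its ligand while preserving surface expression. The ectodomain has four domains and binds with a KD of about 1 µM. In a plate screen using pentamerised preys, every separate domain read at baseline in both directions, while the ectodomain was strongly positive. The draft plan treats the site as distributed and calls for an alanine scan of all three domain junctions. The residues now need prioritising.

The junction scan rests on an untested conclusion. One domain of a homodimeric receptor can hold the main site and still give nothing in either direction of a pentamer screen. **Put the four negative domains through surface plasmon resonance (SPR) first**, because the answer could redirect every mutation.

1. Prepare streptavidin surfaces with roughly 150 response units (RU) of tag-only reference and equimolar biotinylated domains and ectodomain. Multiply the reference capture by construct mass / reference mass to get each target. A construct twice as heavy as the tag needs 300 RU.
2. Use monomeric ligand if possible, taken directly from gel filtration. Multimers and aggregates make binding look too tight.
3. Cover about 0.1 to 10 µM. Set the flow near 20 µl/min for plateaus and 100 µl/min for rates.
4. Subtract the reference and fit the plateau response R against ligand concentration C with R = Rmax × C / (KD + C). Judge each KD and dissociation rate against the ectodomain in the same orientation.
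5. Calculate the expected one-site Rmax as captured response × ligand mass / fragment mass. A low fitted value with an ordinary KD points to a partly active preparation.
6. As a precaution, load nonbinders more densely, raise the reference to match, and inject again.
7. Require overlapping duplicates after regeneration and agreement between independent protein batches.

If one domain shows specific, saturable binding close to 1 µM, concentrate the scan on its surface and validate the mutants in the full receptor. Dimerisation may still contribute, since fragments might pair on the chip. If none binds, assess folding and oligomeric state, then test neighbouring pairs and forced dimers before selecting residues.

Support for this advice is thin. The cause and frequency of such plate failures are unsettled, and only the measurement will show whether SPR helps with this receptor.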